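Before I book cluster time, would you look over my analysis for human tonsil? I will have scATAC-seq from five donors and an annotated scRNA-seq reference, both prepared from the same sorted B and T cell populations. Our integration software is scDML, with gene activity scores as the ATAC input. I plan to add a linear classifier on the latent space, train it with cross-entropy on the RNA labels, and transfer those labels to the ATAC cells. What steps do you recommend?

Keep the classifier loss and run the analysis as you propose.

That addition disappoints in most other deep-learning integration methods. There it brings no clear benefit on shared cell types, and in GLUE it reduces accuracy. Across methods, about half also become more confident on types that occur only in the ATAC data. This is why one would normally begin without supervision. You are using scDML, however, which gains substantially from exactly this kind of loss, and human tissue falls within the settings where that holds.

Here is the order of work.

1. Filter poor-quality cells and doublets from both datasets, and make sure that the reference uses one consistent name for each population.
2. Compute gene activity scores from the ATAC fragments. Restrict both matrices to a shared set of informative genes, and normalize them as you normally would for scDML.
3. Attach one linear layer to the latent space, with one output for each reference cell type.
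4. Train on the sum of scDML's own loss and the weighted cross-entropy. Calculate the cross-entropy on RNA cells alone, while both kinds of cell contribute to the integration loss.
5. Embed all cells with the trained encoder. Fit a k-nearest-neighbor classifier with k = 30 to the RNA coordinates, and use it to predict a type for every ATAC cell.
6. Review the annotation as you would any other. Look at accessibility near familiar B and T cell markers, and confirm that the assigned types agree with the populations you sorted in each donor.
7. Record the loss weight, random seed and software version so that the run can be repeated.

You have no need to redesign the project around an unsupervised embedding. Book the cluster time and train scDML with the RNA labels included.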